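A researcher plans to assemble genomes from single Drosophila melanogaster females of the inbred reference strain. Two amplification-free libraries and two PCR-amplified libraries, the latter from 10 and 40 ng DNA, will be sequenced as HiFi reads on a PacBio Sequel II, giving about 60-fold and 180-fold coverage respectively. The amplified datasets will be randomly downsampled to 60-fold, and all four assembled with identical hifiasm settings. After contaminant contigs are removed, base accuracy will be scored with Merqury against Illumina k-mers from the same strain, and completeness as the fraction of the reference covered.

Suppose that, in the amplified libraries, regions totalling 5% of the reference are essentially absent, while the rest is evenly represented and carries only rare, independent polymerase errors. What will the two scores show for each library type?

Discarding two-thirds of the amplified reads could matter if it pushed represented regions below the depth needed for assembly. However, random sampling leaves about 60-fold coverage, against roughly 15- to 20-fold needed for an inbred genome. Evenly represented regions retain ample margin, and essentially absent regions would remain absent at 180-fold.

Polymerase errors could survive into the consensus if few templates founded the library. Yet 10 ng holds roughly 50,000 genome copies, far more than the 60 reads sampled per site, even after substantial losses. Rare, independent errors will therefore be outvoted.

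Merqury's accuracy score counts assembly k-mers unsupported by the Illumina reads. Missing sequence contributes no assembly k-mers and so incurs no penalty.

Both library types should consequently show similarly high accuracy, plausibly around Q50 or better, while the amplified assemblies cover about five percentage points less of the reference, roughly 7 Mb. The 10 and 40 ng libraries should look alike. Even the amplification-free assemblies will fall short of 100%, because females lack the Y and some repeats resist assembly, but that shared shortfall does not distort the comparison.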